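The inhibitor PR-957 blocks β5i, a protein-cutting subunit of some proteasomes. One proteasome subtype needs more of it than the others, possibly because of a neighbouring subunit. A dose calibrated on a sensitive subtype leaves this one partly working, so β5i's contribution is underestimated. Activity that survives an inhibitor may still belong to its target.

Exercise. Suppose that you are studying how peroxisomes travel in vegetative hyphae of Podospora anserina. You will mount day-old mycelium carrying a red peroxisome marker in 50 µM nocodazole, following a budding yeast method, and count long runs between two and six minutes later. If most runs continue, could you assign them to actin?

Solution. You could not. The argument works by subtraction, using a dose set elsewhere, and any target too resistant for that dose gets counted in the remainder. Yeast stands for the sensitive proteasome, Podospora for the resistant one, and continuing runs for the leftover activity. The microtubule share could read low, with actin wrongly receiving the credit. The cases share this logic, with no common mechanism implied.

Acute depolymerization in Podospora can demand about 350 µM nocodazole, with bundles still standing at 175 µM. This is unexplained, findings are mixed, and vegetative hyphae may differ from reproductive ones, so measure the requirement in your cells. Prepare a 33 mM stock in DMSO and expose fluorescent-tubulin hyphae to a roughly twofold series from 30 to 350 µM. Select the lowest dose that removes bundles by two minutes. Include matched solvent, about 1.1% at the top dose, and a washout control. Count runs in cells visibly lacking microtubules, and test actin separately with latrunculin B.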